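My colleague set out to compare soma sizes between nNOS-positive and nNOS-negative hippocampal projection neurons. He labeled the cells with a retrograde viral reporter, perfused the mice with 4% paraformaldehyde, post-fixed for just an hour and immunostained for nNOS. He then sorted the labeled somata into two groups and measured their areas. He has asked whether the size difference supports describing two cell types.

These groups arise from what the antibody can detect after fixation. Even with a short post-fix, 4% paraformaldehyde may push around half the nNOS-expressing somata into his negative group.

Before comparing sizes, he should classify cells in new tissue fixed briefly in 1% paraformaldehyde, without 4% perfusion. The benefit is not firmly established, so he should stain both preparations together. Thin confocal planes will help exclude signal from pyramidal cells, which also stain after light fixation. He must inspect processes too, since a blank soma can belong to an nNOS-expressing neuron.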